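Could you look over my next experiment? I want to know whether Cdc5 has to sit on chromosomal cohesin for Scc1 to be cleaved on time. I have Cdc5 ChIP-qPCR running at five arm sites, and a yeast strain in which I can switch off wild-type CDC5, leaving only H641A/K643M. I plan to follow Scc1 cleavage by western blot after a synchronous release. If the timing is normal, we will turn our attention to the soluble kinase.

Change the allele before running the time course. H641A/K643M disables only the phosphate pincer, and about half to two-thirds of the Cdc5 signal will remain on cohesin. Normal cleavage could simply mean that enough kinase still docks.

Put W517F/V518A/L530A or W517F/H641A/K643M into your shutoff background. Both alter the peptide-binding cleft and remove nearly all recruitment. Confirm that the protein is at wild-type levels and that your five sites read close to an untagged control. Then measure cleavage, keeping your present strain as an intermediate case. Any delay could also reflect other polo-box partners.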